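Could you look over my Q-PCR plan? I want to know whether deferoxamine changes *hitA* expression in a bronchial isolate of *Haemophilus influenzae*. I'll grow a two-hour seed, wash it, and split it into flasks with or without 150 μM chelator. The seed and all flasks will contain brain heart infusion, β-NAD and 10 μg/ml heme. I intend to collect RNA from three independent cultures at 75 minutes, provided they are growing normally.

Harvesting on the strength of normal growth is the usual approach, and its flaw is that good counts can conceal unreliable RNA. That happens in some *H. influenzae* strains seeded in low heme and then deprived of both iron and heme. Your cells have 10 μg/ml heme in the seed and in every flask, so that shortage cannot arise, and the seed needs no adjustment. Go ahead with the 75-minute harvest, do your ordinary RNA checks, normalize *hitA* to *gyrA*, and compare the chelated flasks with the untreated ones.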